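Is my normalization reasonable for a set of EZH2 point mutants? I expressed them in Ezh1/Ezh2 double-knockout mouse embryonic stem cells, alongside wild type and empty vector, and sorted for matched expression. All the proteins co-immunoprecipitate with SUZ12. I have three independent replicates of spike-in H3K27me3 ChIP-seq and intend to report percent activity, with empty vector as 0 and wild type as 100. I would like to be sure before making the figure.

Yes, that scale suits your cells.

An empty-vector zero becomes questionable when EZH2 is knocked out and EZH1 remains. EZH1 protein can then increase, and it subsides after rescue with either functional or inactive EZH2. The vector arm appears to carry extra methylation that rescued arms lack, so subtracting it makes normally assembling mutants look too weak. The evidence is correlative and from a single line, but in that setting you would set zero with a catalytically dead rescue.

Your cells have no Ezh1 either. There is no paralog to rise in the vector arm or fall on rescue, so this source of unequal background is absent and gives you no reason to add an arm.

Sum the spike-in-normalized signal over the same target regions in every sample. Calculate 100 × (mutant − vector)/(wild type − vector) within each replicate, and plot the three values with their mean. As usual, confirm that vector sits near assay background and that wild type restores the mark. Describe the scores as activity in cells, since a mutant can fail on chromatin while still methylating free histones.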